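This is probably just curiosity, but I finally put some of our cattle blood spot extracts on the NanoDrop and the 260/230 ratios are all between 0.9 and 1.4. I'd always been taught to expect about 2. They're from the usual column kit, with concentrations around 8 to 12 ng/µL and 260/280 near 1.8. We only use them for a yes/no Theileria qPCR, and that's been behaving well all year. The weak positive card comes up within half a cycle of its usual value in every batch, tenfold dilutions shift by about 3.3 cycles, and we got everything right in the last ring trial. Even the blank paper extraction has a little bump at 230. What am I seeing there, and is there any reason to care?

You're most likely seeing a trace of guanidine salt from the kit buffers, perhaps with a little material from the paper, and there's no reason to care for this assay. The bump in your blank extraction fits, because it shows that the absorbance comes from the process or card even without blood.

Three things put the numbers in perspective:

1. The ratio exaggerates small amounts of carryover in dilute DNA. At 10 ng/µL, your A260 is only 0.2, so a clean sample would read about 0.1 at 230 nm. An extra 0.1 takes the ratio from 2 to 1, whereas at 100 ng/µL it would only fall to about 1.8.
2. NanoDrop ratios are noisy below roughly 20 ng/µL, so the spread between 0.9 and 1.4 means little.
3. Your qPCR has already answered the question that matters. A shift of 3.3 cycles per tenfold dilution is what you expect without inhibition, and the steady weak positive and ring trial show that extraction and detection are working.

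I'd leave the protocol alone, since an extra cleanup would lose DNA and could cost you the weakest positives. If you ever send these extracts for sequencing, measure them with a fluorescent dye assay such as Qubit and ask what purity the facility needs. For routine testing, that weak positive card remains the best thing to watch.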